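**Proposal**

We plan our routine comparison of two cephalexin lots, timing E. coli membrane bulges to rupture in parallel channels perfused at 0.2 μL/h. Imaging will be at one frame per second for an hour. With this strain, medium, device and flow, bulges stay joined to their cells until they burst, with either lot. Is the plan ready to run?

**Review**

One might fear missing quick ruptures, but one-second frames are ample for lifetimes of minutes. More interesting is the passage of liquid over delicate attachments, which can relocate the very things being measured. Rinsing printed gene-delivery arrays, for example, mixes up neighbouring spots, possibly by dislodging vector or cells.

Perfusion can similarly free bulges, which then stop growing and linger, probably inflating survival times. That error requires separation, however, and under these exact conditions the bulges remain connected until rupture. Each lifetime therefore describes a bulge on its parent cell.

The plan is ready. Start timing at a fixed radius, such as 0.2 μm, stop at rupture, and compare the lots with the usual distribution-free test.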